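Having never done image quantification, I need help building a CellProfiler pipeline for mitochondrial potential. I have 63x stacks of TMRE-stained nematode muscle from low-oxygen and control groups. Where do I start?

Start with one control stack and one low-oxygen stack, and build a 2D pipeline that reports background-subtracted median TMRE intensity inside mitochondria. Body wall muscle is thin, so 3D is rarely necessary.

In Fiji, export the best-focused muscle plane from each stack as an unscaled 16-bit TIFF, with a name like control_rep1_worm03.tif. Then set up these modules:

- Use Images, Metadata and NamesAndTypes to load files and extract group, replicate and worm.
- Outline muscle cells with IdentifyObjectsManually, avoiding the bright gut, and draw a background region in nearby unstained tissue.
- Apply EnhanceOrSuppressFeatures with the tubeness option, then MaskImage to keep only muscle.
- Run IdentifyPrimaryObjects with adaptive Otsu thresholding and declumping off. Try a minimum diameter of 3 pixels and keep oversized objects, since networks are long.
- Look for bright round puncta. After severe hypoxia, TMRE also stains mitochondrial protein aggregates, which can hide depolarization. If present, detect them with a second IdentifyPrimaryObjects on a speckle-enhanced image, grow them by about 0.25 µm with ExpandOrShrinkObjects, and remove them with an inverted MaskObjects.
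- Run MeasureImageIntensity on the original image within the remaining mitochondria and within the background, then add MeasureObjectSizeShape.
- Finish with OverlayOutlines, SaveImages and ExportToSpreadsheet.

Tune it in Test Mode on about five images per group, including the dimmest, then freeze the settings. Check the outlines carefully, because depolarized mitochondria can drop out of a TMRE mask and make a sick cell look healthy. If you have a mitochondrial GFP channel, segment on that instead. If thresholding keeps failing, ilastik can learn the mask from a few painted examples.

Subtract background and calculate one median per worm. Report puncta counts and excluded area separately, and compare results with and without exclusion, since healthy fragments can resemble aggregates. Aim for 15 to 20 worms per group in each of three independent experiments, and compare groups using the experiment means. CellProfiler rescales intensities from 0 to 1, so tiny values are normal.

The comparison needs identical staining and microscope settings, no saturation, and a consistent delay after low oxygen, since potential can recover within minutes. In your next session, include worms treated with FCCP (try 10 to 50 µM) to confirm that the signal falls with depolarization.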